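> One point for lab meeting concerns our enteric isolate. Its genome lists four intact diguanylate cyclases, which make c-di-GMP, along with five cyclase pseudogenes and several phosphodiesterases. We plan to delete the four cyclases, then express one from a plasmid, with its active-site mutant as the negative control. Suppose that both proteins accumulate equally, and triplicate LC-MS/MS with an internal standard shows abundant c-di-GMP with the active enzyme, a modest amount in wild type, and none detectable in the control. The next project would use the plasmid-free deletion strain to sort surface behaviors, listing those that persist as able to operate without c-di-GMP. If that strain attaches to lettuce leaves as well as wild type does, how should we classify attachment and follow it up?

I am tempted to call attachment independent of c-di-GMP, so I should check which cells actually gave the zero. They carried a plasmid, made an inactive cyclase and were grown for extraction. The cells going onto lettuce have no plasmid and no inactive protein, and their c-di-GMP has not been measured.

Could the zero be a failed assay? The internal standard and the wild-type signal argue against that. Unequal expression is excluded too. Could the mutant protein hide the nucleotide by binding it? A denaturing extraction should release it, so I doubt that.

But is the inactive protein equivalent to no protein? Cyclases work as dimers, and a dead one retains its interaction surfaces. It might poison a remaining cyclase or stimulate a phosphodiesterase, pushing a small pool below detection, although findings on such suppression differ between labs. That matters only if a source remains, and there are five candidates. A pseudogene label means that a reading frame looks disrupted. I know the catalytic domain usually lies toward the C terminus in these enzymes, so an upstream lesion can leave it intact and available through an internal start or readthrough.

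Then the cells move to a leaf, where surface contact and plant signals could activate a residual enzyme that was quiet in culture. Wild type has only a modest pool anyway, so a little synthesis might be enough. I have no proof of this, and attachment through flagella or other adhesins could well be independent. Still, the risk is real enough that normal attachment cannot settle it.

I would classify attachment as not requiring the four intact cyclases, with c-di-GMP dependence unresolved. I would then run LC-MS/MS on the plasmid-free strain itself under the attachment conditions, and test its attachment while expressing a strong c-di-GMP phosphodiesterase, compared with the inactive version. Detectable nucleotide or an activity-dependent drop in attachment would send me to the pseudogenes. If the nucleotide is undetectable and attachment survives the phosphodiesterase, it goes on the list.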